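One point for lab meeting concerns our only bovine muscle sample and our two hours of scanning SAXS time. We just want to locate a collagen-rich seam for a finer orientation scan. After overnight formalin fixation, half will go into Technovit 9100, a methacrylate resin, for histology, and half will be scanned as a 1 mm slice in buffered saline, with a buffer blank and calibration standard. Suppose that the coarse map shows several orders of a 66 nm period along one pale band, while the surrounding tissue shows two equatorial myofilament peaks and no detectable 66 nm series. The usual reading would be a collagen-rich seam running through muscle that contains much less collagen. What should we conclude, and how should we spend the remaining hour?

Several orders of a 66 nm period, confined to a pale band, fit the axial repeat of fibrillar collagen. The question is whether preparation or another structure could produce the same contrast misleadingly.

The familiar collagen value is about 67 nm in wet tendon, but small reductions occur with tissue type and fixation, and the standard checks the distance scale. Formalin crosslinks existing structures and would not create such a series along one band. Dehydration and methacrylate embedding could alter spacing and contrast considerably, but only the histology half receives that treatment. The scanned half remains in saline, so the resin has no bearing on this map.

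Muscle itself is an unlikely source of the series. Its known myosin repeat is near 43 nm, and its equatorial peaks arise from the sideways packing of filaments. One reflection might be confused with a collagen order, but several orders indexing on 66 nm would not. The two myofilament peaks also show that the surrounding tissue is in the beam and retains order, which argues against a hole or general structural damage explaining the missing series there.

Collagen outside the band could escape detection if it is sparse, disordered or unfavourably oriented. Muscle normally has some around its fibres, so a claim of no collagen would go too far. The proposed reading says only that there is much less, and the pale band and myofilament pattern both agree with it. Even some hidden collagen nearby would not change where the seam lies. Radiation damage from a coarse map is unlikely to prevent an orientation measurement in fixed tissue, and nothing described suggests it.

None of these alternatives justifies spending scarce beam time on another control. The band can be identified with high confidence as a collagen-rich seam within comparatively collagen-poor muscle. The remaining hour should go to the planned fine scan across the seam and its margins, using the direction of the collagen reflections to map fibril orientation in the plane of the slice.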